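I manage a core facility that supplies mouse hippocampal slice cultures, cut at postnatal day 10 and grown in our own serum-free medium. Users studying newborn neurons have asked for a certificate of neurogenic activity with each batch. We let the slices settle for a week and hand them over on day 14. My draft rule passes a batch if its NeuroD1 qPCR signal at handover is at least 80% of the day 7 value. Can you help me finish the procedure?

Your rule could pass batches in which neurogenesis has largely ended, so change both the gene and the comparison day. Whatever its specificity in the intact brain, NeuroD1 can remain close to its initial abundance in slice lysates when only about a tenth of granule cell production is left. Also, most of the decline has already happened by day 7.

Reserve pools of four to six slices at cutting, on day 3 and at handover. Assay DCX, Hes5 and a reference gene. With ΔCt defined as target Ct minus reference Ct, the percentage remaining is 100 × 2^−(ΔCt − mean ΔCt at cutting). As a rough guide, untreated cultures retain 40–50% on day 3 and 20–30% later. Label these values as relative expression on the certificate, because actual neuron production falls further.

That guide has a narrow basis in younger pups and a different feeding schedule. Before setting a pass mark, compare 48-hour BrdU pulses begun on days 0 and 7, each followed by a 14-day chase. Certify only with transcripts that follow the resulting density of BrdU/Prox1 cells in the dentate.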